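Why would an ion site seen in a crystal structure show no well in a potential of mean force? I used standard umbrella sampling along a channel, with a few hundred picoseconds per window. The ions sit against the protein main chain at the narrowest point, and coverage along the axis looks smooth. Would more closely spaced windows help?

Each short window records ion motion under whichever side-chain conformations happen to be present. When a residue binds ions through its main chain, its slowly changing rotamer can determine whether a well exists, without any side-chain contact. Closer spacing cannot fix that.

Check whether this applies by plotting the lining residues' torsions across windows. If one seldom flips, calculate an independent ion map for each rotamer, holding it restrained in all windows. Then fix each ion occupancy in turn and map the torsion's free energy to learn which rotamer that occupancy prefers.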